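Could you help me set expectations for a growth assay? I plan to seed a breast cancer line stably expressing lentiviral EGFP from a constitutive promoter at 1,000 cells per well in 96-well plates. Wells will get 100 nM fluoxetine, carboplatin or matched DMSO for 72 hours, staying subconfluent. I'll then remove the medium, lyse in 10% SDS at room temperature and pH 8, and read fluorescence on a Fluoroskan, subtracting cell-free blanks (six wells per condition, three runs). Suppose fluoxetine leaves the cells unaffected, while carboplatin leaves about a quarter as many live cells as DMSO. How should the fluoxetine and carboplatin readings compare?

After blank subtraction, fluoxetine should read about the same as DMSO, and carboplatin should read far lower, at roughly a quarter of the control or somewhat above.

With a stably integrated, constitutive reporter, the total EGFP in a well follows the amount of living cell material. Dead cells lose soluble EGFP when their membranes fail, and removing the medium discards it along with detached cells. Folded EGFP also tolerates SDS well at room temperature and pH 8, so it should keep fluorescing after lysis.

Could a change in EGFP per cell hide the drug effect? Carboplatin survivors can enlarge while arrested and hold more protein, which would push their reading upward. However, each would need about four times the normal EGFP to erase the difference, which is unlikely over 72 hours. Cells unaffected by fluoxetine have no reason to change their content, and subconfluent controls avoid a growth plateau that would compress the comparison.

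Express each condition as a percentage of its run's DMSO mean, and treat the three runs as your replicates.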